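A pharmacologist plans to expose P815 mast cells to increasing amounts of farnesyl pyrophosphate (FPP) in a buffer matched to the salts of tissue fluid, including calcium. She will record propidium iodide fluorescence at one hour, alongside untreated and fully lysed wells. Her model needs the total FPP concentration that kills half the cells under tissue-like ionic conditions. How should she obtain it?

Let C be the total FPP concentration added and B the buffer conditions. Each newly permeable cell contributes fluorescence, so within the reader's linear range,

F(C) = F₀ + (Fmax − F₀) × d(C, B),

where F₀ is the untreated signal, Fmax is the lysed signal and d is the fraction killed. Rearranging gives

d(C, B) = (F(C) − F₀) / (Fmax − F₀).

The concentration at which d equals 0.5 therefore belongs to a particular B. In these cells, killing can take several times more FPP in calcium-containing physiological buffer than in plain saline with calcium added last, for reasons that remain uncertain. That matters when someone wants to conserve lipid or is about to declare cells resistant.

Her model, however, specifies B as tissue-like. Any precipitation or other influence of that buffer is part of the quantity she wants, and a saline value would describe different conditions.

She should keep calcium present throughout, add FPP directly, extend the doses until they bracket d = 0.5, and report the fitted concentration together with the buffer composition.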